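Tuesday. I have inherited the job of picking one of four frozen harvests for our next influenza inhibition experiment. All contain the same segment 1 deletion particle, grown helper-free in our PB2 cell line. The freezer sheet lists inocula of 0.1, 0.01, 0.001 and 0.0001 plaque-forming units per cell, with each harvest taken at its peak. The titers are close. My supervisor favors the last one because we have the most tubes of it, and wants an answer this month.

The tubes we have most of were started at one plaque-forming unit per ten thousand cells, in a line that already makes PB2. Nothing there requires the deleted segment. Particles without it could have multiplied alone, with little co-infection to replace it, and they would still plaque and hemagglutinate. That harvest might be over ten times weaker than it looks.

I need junction-spanning RT-qPCR on all four, dividing deletion copies by the mean of segments 5 and 8. Agreeing references and a lower ratio would point to loss. I will replicate this, since the assay is noisy. RT-PCR across all segments will catch new deletions, though it cannot show that every particle is complete.

My real decision comes from ordinary MDCK cells challenged at 0.01, with released virus plaqued on cells lacking PB2. A heavy challenge could flatten the differences. I will take the strongest suppressor, with RNA and titer as joint support.

The explanation rests on little evidence, so I will let these measurements overrule my hunch.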